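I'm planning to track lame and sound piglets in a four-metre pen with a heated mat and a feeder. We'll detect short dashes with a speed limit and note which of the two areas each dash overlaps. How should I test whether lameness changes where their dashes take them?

Score mat, feeder, both or neither for each dash alone, then with 0.5, 1 and 2 s added before and after. Compare area shares and the lameness effect across versions.

Fast frames alone needn't show destinations. In rats learning platform avoidance, one extra second per side can hide large group differences and produce others, although this isn't established in piglets.

Even the longest window could miss a journey's ends, so confirm destinations on video. Report any changing conclusion for every window, or state that the results were stable.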